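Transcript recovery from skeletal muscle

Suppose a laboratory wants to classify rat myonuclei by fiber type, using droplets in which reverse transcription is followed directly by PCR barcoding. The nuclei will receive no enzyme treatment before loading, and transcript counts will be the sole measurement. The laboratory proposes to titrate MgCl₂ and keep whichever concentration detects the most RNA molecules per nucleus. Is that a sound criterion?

It is. Tuning magnesium solely for RNA causes trouble when tagmented nuclei must also supply an ATAC library from the same droplet. There, a rise from 2 to 4 mM increases transcript recovery but reduces the share of ATAC reads in peaks, which calls for decoy DNA and an adapter-blocking oligonucleotide.

These myonuclei never encounter Tn5, and their chromatin is not being measured, so neither additive is needed. Run the titration as proposed, compare unique transcripts per nucleus at matched sequencing depth, and select the concentration that gives the most.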